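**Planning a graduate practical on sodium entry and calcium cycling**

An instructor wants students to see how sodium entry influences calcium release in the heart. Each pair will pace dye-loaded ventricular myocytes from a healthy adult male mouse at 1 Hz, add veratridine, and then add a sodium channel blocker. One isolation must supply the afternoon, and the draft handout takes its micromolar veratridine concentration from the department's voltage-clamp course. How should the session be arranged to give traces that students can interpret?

The most useful change to the handout is to start with 20 nmol/L veratridine. In these intact, paced cells, that concentration produces calcium transients between stimuli within minutes. Veratridine impairs sodium channel inactivation, and the resulting late current shifts sodium/calcium exchange toward calcium loading. Higher concentrations appear to drive cells into irreversible overload and hypercontracture, so the borrowed recipe risks leaving students with nothing to rescue.

Have each pair choose a cell that follows the stimulus regularly, with no extra peaks. They should image at 20 Hz through baseline, veratridine, and veratridine plus blocker, superfusing each treatment for longer than two minutes and counting unpaced peaks in its closing 50 seconds. Tell them to expect fewer events with the blocker, though not necessarily none. They finish by returning to veratridine alone and watching for the events to come back.

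If the draft concentration is still under consideration, rehearse the entire exercise with it, with 20 nmol/L and with vehicle, using a few separate cells from the same isolation. Score extra peaks and hypercontracture. Print in the handout a dose that leaves cells alive and more active between stimuli than vehicle does.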